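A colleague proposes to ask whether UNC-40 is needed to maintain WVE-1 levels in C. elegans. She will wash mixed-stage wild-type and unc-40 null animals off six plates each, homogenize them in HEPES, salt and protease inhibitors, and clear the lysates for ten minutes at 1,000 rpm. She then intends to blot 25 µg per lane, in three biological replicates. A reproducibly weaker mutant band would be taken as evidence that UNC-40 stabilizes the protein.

This plan is likely to produce a weaker band for the wrong reason. Her spin can pellet more than half of the WVE-1 from unc-40 homogenates, over twice the wild-type share. She should expect a false loss of roughly half, although uncleared mutant adults actually contain slightly more WVE-1. Replicating the procedure will only repeat the bias.

The main revision is to measure the total. She can boil 100 adults of each strain in 40 µl of RIPA buffer containing 2% SDS plus 20 µl of 5× Laemmli buffer, and load 15 µl with no spin.

For the mixed-stage homogenates, she should retain an input sample, resuspend each pellet to its supernatant's volume, and blot equal volumes for WVE-1 and a soluble control. The two fractions should sum to the input, and pellet/(pellet + supernatant) gives the share removed.

I would approve the experiment with these changes, with the abundance claim resting on the uncleared lanes and any extra pellet signal reported as a change in fractionation.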